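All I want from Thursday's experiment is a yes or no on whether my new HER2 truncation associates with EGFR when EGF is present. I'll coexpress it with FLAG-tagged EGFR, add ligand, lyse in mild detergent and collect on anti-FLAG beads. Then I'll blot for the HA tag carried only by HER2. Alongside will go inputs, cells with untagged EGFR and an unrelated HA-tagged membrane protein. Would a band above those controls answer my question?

EGF will also drive EGFR to pair with itself, so I should think about whether that matters. It would if I measured the activity of everything on the beads and called it heterodimer activity. Even coiled coils and purification through both receptors can leave a mixture, and a rate from such a sample needs its composition measured.

But I am asking only about association, and my readout is a tag that sits on HER2 alone. An EGFR homodimer has no HA to detect. However much of it comes down, and for whatever reason, it cannot supply that band. A controlled pull-down shows association perfectly well with homodimer present.

The controls already cover what I need. Untagged EGFR tells me whether HER2 sticks to the beads, the unrelated membrane protein tells me whether I'm dragging down bystanders, and the inputs confirm expression.

I'll run it on Thursday with the constructs I have. If the HA band stands clearly above the controls, I'll write that the truncation associates with EGFR in the presence of EGF.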